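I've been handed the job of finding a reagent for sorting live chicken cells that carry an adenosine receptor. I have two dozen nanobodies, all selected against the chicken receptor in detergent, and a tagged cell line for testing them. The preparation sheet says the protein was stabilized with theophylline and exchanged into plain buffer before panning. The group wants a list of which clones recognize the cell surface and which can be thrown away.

One plain stain would find convenient sorting reagents, but it can't justify the discard list. A clone might bind the outside only with a drug in the pocket, despite that buffer exchange. I don't know whether this receptor behaves that way, so I'll check.

Each clone gets vehicle, theophylline itself, an agonist, and two structurally different antagonists. Theophylline binds weakly, so the usual 10 µM, halved on dilution, won't saturate. For 99% occupancy I need a final concentration near 100 times its Kd at this receptor.

I'll preincubate at double that for 30 minutes at 4°C, then add one volume of nanobody for an hour at 250 nM. Ligand stays in every later buffer, including at the cytometer. I'll gate on the tag and look for fivefold over receptor-negative cells in matching ligand.

Clones indifferent to ligand are my first choice for sorting. Any that need it get titrated both ways and kept as possible modulators. The rest remain unassigned until I've tried permeabilized cells.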